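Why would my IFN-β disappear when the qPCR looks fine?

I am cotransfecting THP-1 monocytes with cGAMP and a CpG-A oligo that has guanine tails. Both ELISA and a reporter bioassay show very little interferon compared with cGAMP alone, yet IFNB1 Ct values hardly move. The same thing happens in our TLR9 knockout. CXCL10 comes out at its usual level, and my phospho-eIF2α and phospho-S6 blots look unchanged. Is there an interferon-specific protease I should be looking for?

Before hunting proteases, find out whether the interferon is being made. Lipofected DNA of this type can shut down bulk translation without TLR9. CXCL10 can escape by an unknown mechanism, and unchanged eIF2α and S6 phosphorylation does not exclude shutdown.

Set up cGAMP with your oligo, cGAMP with the same mass of a thymine-tailed version, and untreated cells. Check viability too.

The best test is a polysome gradient. Around eight hours in, treat with cycloheximide at 100 µg/ml and spin cytosolic lysates through 10–50% sucrose. Flattened polysome peaks at 254 nm mean translation is broadly down. Take four fractions, put identical amounts of foreign RNA into each, then extract and run RT-qPCR. Express each gene's 2^(Ct_spike − Ct_target) as a proportion of its total. If IFNB1 slides toward light fractions and CXCL10 toward heavy ones, you have selective escape.

Without gradients, give 1 µg/ml puromycin for ten minutes at six hours and blot for it against total protein, though that answers only the global question. Pursue degradation if translation turns out normal.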